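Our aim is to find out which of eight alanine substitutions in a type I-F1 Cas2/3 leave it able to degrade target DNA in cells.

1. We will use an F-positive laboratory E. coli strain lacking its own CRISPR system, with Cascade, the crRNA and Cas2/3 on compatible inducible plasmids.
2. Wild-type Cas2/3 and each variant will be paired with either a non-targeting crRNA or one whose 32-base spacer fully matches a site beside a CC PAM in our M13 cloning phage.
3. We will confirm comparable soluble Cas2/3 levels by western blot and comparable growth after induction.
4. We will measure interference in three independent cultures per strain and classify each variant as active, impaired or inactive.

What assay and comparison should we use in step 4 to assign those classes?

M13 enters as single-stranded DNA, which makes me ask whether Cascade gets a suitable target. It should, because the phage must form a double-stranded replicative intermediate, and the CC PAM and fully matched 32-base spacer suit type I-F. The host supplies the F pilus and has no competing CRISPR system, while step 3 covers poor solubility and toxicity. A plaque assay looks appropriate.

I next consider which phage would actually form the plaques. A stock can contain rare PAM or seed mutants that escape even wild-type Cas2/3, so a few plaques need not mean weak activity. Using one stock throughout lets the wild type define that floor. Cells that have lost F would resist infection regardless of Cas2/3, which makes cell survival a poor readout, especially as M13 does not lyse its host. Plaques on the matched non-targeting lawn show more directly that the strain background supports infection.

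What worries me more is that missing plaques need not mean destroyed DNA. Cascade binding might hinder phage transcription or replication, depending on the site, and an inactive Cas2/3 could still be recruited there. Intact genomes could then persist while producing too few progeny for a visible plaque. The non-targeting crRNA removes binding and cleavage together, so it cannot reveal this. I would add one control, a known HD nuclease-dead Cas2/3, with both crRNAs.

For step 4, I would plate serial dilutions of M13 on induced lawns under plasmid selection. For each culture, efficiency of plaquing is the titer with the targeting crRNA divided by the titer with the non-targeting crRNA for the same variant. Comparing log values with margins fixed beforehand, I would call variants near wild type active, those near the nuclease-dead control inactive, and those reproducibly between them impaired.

But can I count on those two references separating? M13 must keep copying and transcribing a small genome to make a visible plaque, so bound Cascade might suppress plaques as fully as the complete system does. All eight variants would then resemble wild type, whatever their activity. I could use plaques only after showing that protection depends on the nuclease, and nothing in the outline shows that.

A multicopy plasmid should be harder to eliminate by binding alone, especially with the site away from its origin and marker, so I will assign the classes by transformation instead. Each induced targeting strain will receive a plasmid carrying the protospacer and CC PAM, and separately a non-target plasmid, with selection for all plasmids. Interference is non-target divided by target colonies per microgram.

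Binding may cost some colonies too, so the nuclease-dead strain remains my baseline, and I will first confirm that wild type exceeds it by much more than the scatter among three cultures. Variants near wild type are then active, those near the baseline inactive, and those clearly between impaired.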